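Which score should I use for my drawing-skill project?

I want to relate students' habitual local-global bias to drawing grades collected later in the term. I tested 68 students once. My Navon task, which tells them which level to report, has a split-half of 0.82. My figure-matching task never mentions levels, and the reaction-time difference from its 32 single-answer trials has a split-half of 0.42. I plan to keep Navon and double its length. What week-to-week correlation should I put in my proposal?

Local-global scores differ greatly in how much of their signal survives from one week to the next. Bias under instructions to attend to a level is largely transient, probably reflecting states that influence both halves of a session. Bias in undirected matching seems much more lasting. Your split-halves may therefore rank the tasks backward.

Write 0.3-0.4 for Navon and a tentative 0.6-0.7 for matching, and keep matching.

Retest is roughly stability × √(reliability₁ × reliability₂), with each reliability calculated from its split-half h as 2h/(1+h). Your Navon reliability is 0.90. If error-free scores correlate at 0.4 across weeks, you get 0.36, and no amount of lengthening takes you past 0.4. Your matching value corrects to 0.59, but so few trials and people leave that far too imprecise to be an upper limit.

The matching reaction-time evidence is slim and may depend on using brief references and interleaved free-choice trials. Check your version by bringing students back, correlating their two scores on each task, and bootstrapping students for confidence intervals.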